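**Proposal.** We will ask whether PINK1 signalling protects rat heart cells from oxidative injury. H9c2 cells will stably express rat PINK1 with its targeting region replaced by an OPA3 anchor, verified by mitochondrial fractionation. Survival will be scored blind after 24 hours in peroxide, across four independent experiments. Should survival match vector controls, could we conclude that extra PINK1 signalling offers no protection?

**Review.** The verification establishes delivery, but the conclusion concerns action. Wherever further steps separate the two, delivery overstates what has been accomplished. In fly testes, the actin cones that separate sperm can advance normally while leaving the sperm unwrapped.

Fractionation could offer equally false comfort, and you would reject a protective pathway without ever having stimulated it.

Human PINK1 on this anchor can accumulate well with no detectable ubiquitin or Parkin phosphorylation, despite depolarization. Failure to engage the TOM import complex is the probable explanation. Results differ among groups, some of whom observe Parkin recruitment, so for rat this is a concern to test.

Please retain the activating helix, beginning at the equivalent of human Ile111. In knockout cells, compare your fusion with wild type, a kinase-inactive mutant and a matching HSP60 presequence fusion, blotting phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP. Interpret unchanged survival only if your construct also raises phospho-ubiquitin above vector under the assay conditions.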